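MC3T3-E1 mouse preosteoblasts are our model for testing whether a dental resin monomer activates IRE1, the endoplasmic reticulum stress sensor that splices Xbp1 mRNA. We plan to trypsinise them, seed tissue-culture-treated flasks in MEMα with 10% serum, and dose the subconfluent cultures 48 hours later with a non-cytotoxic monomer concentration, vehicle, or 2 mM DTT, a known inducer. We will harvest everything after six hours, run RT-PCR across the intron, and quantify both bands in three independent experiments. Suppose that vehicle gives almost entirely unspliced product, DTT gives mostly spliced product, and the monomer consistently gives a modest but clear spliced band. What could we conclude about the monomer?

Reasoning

Removal of the 26-nucleotide intron from Xbp1 is a very specific signature of IRE1, so what I need to settle is whether the band is real and whether the monomer caused it.

Trypsinisation and reattachment could stress the cells, but dosing comes 48 hours later. Spliced Xbp1 mRNA turns over within hours, and even a generous five-hour half-life allows nearly ten halvings, leaving about a thousandth of any initial burst. Preosteoblasts can also engage IRE1 as they differentiate and secrete collagen, particularly with ascorbate in MEMα. That develops over days, however, whereas these subconfluent cultures differ in treatment for only six hours. The almost entirely unspliced vehicle sample shows directly that both backgrounds are small.

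Could PCR manufacture the difference? The spliced product is shorter, by perhaps 5 to 15% for usual amplicons, and may amplify slightly better. A 1% advantage per cycle over 30 cycles gives about 1.35-fold, but it applies to vehicle too and cannot turn a trace into a clear band selectively. Heteroduplexes can distort the measured proportions, yet they only form when spliced product is present. These effects limit the exact percentage without reversing the comparison.

I also consider whether the monomer might simply raise total Xbp1 transcription, making basal splicing more visible. Tripling the transcript at an unchanged 2% splicing would brighten both bands and leave the fraction at 2%. Quantifying both bands distinguishes that from a real shift. General damage is an unlikely explanation at a non-cytotoxic dose, and DTT confirms that the cells and assay can register a strong response.

With the spliced fraction above vehicle in all three experiments, I would conclude with good confidence that the monomer activates IRE1-mediated Xbp1 splicing in MC3T3-E1 cells at this concentration, modestly compared with DTT at six hours. How it triggers IRE1, and whether the other stress branches respond, are separate questions. The experiment is sound for the question asked and can proceed as planned.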